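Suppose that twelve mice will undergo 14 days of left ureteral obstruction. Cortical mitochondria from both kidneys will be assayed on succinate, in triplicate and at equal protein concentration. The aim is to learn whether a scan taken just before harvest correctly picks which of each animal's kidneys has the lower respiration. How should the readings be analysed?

Each measurement is judged against another that the treatment can also move. That misleads when the second is taken as unchanged, as when a chemical shortens collagen's starting length and so exaggerates its apparent ability to stretch. Mitochondria opposite an obstructed kidney can indeed be impaired, which is why estimating loss from normal requires sham-operated animals.

This question, however, concerns only which side is lower. Any decline on the right belongs to the very difference that the scan must detect.

The ordinary paired analysis is therefore correct. Average each kidney's triplicates, subtract right from left, and compare the sign with the scan's choice. Report the proportion of agreements with a confidence interval, counting each mouse once.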